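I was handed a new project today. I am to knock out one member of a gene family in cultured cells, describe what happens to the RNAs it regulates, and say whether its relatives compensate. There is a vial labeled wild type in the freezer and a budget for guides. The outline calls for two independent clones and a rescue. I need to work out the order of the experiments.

The outline assumes that those cells express the whole family, and the label cannot tell me that. Wild-type HAP1 can lack FASTKD2 while making the other five FASTK proteins. Other HAP1 stocks appear to have it, and nobody knows how common either state is, so another lab's result won't settle what is in my vial.

If my target is silent, I will delete nothing and call it dispensable. If a relative is silent, I will have two members missing and may understate compensation. Would the clones or rescue warn me? No, they all come from the same parent.

So my first job, ahead of buying guides, is RT-PCR and immunoblotting for the target and every paralog. I need an expressing line beside mine, or a blank could just mean a bad assay. For FASTKD2, 143B would do. If the proteins are mitochondrial, I will run enriched mitochondria as well as total lysate, with a mitochondrial loading control.

If the target is missing, I will change lines, or introduce it and compare with empty vector. If a paralog is missing, I will state that and discuss compensation only among expressed members. To isolate the target's contribution, I could use a line with both, or restore the paralog in parent and knockout. A milder knockout effect after restoration would point to compensation.

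Once I have clones, I will repeat the blots and add the related machinery. Other proteins might fall or rise, making part of the phenotype indirect. I want to see the rescue bring those back too.

Then I can compare singles and doubles for each transcript, both precursor and mature, since relatives may cooperate or pull against each other. I will also measure translation, because even a scarce mRNA can sustain normal protein synthesis.

If everything is expressed and only my target changes, I can interpret the knockout as usual. Primers and antibodies go on the first order.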